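Reading a photoelectron experiment hastily, I'd take an unseen intermediate to be too brief to catch. The method tracks excited molecules by knocking out electrons with light, yet even a slow intermediate can be invisible, possibly because it needs more energy than the pulse delivers. More generally, a probe's silence covers only things capable of answering it.

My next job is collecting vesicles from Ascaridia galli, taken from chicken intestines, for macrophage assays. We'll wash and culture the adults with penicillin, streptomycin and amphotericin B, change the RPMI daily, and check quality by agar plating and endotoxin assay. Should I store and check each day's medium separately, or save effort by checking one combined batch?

Either way, my two probes demand particular properties, just as the pulse does. Mycoplasma would be my invisible intermediate, since it generally fails on routine agar and has no lipopolysaccharide. In Ascaris cultures it can outlast these drugs and travel with vesicles. I can only suspect that in Ascaridia, but I could end up crediting worms with a bacterial effect on macrophages. Unlike the spectroscopist, I also need to remove what I'm missing.

I'll keep the days separate, add mycoplasma PCR for each, and pool only harvests that pass PCR and plating. I'll also pilot ciprofloxacin at 10 µg/mL in washes and 5 µg/mL throughout culture. Those are Ascaris doses, so before adopting them I'll compare mycoplasma, motility and vesicle activity with and without the drug.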